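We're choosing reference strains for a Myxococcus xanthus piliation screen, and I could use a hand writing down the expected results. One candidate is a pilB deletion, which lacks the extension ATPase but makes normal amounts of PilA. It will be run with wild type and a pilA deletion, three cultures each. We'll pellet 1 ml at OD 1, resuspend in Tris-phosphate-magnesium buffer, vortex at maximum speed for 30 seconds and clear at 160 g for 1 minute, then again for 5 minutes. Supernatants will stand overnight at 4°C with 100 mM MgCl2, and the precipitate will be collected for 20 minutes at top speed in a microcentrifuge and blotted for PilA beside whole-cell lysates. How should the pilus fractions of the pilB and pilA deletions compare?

Biologically, I'd expect neither mutant to have surface pili. The pilA deletion makes no pilin, while the pilB deletion makes it but leaves it in the inner membrane. Suppose, though, that the pilB pilus fraction gives a clear band, with wild type positive, the pilA deletion blank and all lysates as expected. What could those controls have missed? They can't reveal cell carryover, because carried-over pilA cells contain no antigen and wild type is meant to be positive anyway.

Working backwards, the final top-speed spin collects any cells along with the precipitated pili, so everything depends on the clearing. That is only 160 g for six minutes in total, the sort of spin used to pellet mammalian cells while leaving bacteria suspended. I'd roughly estimate that single cells would move several millimetres to a centimetre, leaving a substantial fraction in the supernatant. Clumps would settle, but nonpiliated mutants clump poorly. Even a few percent of a millilitre at OD 1 could give a PilA band, and I'd expect much more carryover than that.

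Could vortexing also release membrane pilin by breaking cells? Thirty seconds without beads should break very few, so that is minor beside the intact cells left behind.

As written, then, I expect the pilB pilus fraction to be PilA-positive, possibly rivalling wild type, and the pilA fraction to be blank. That difference would reflect contaminating cells. I'd check whether 160 g is a slip for 16,000 g, and clear at about 16,000 g for five minutes twice, moving the supernatant to a fresh tube each time before adding MgCl2. I'd also probe the fractions for a cell-associated protein such as PilC. With that change, both deletions should have blank or nearly blank pilus fractions, and only the pilB deletion of the two should show PilA in its lysate.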